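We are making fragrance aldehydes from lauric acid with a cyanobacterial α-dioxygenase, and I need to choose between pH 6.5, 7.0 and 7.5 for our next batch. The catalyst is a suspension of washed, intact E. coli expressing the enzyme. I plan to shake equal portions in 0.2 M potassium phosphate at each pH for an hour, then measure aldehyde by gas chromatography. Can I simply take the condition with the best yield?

Purified α-dioxygenases can lose much of their activity in phosphate and some sulfonate buffers, which can distort a pH comparison. That problem arises when the protein sits directly in the buffer. Yours is inside intact cells, which can convert fatty acids in 0.2 M phosphate, probably because they regulate their internal phosphate.

Go ahead with your phosphate series. Run replicates with equal cell density, substrate and aeration, and choose the pH with the highest reproducible yield. Report it as the best of those external pH values for whole-cell conversion.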